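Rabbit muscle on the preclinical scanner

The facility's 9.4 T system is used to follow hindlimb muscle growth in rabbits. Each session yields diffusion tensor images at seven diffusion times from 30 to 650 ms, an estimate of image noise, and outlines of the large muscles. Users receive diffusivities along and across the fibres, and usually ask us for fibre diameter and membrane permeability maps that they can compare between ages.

Use the random permeable barrier model, taking most care over its free diffusivity, D0. Fixing D0 to axial diffusivity (AD) probably sets it too high. The fit then sees exaggerated restriction, and returns smaller diameters and greater permeability.

1. Average each animal's radial diffusivity over a large muscle region at every time. Fit D0, membrane time scale τ and membrane density ζ freely. Averaging matters because different τ and ζ pairs give almost the same curve, making single voxels unreliable.
2. Divide fitted D0 by mean AD above 50 ms. Healthy human legs give about 0.9, but that figure rests on one scanner without histology, so derive our own.
3. Fix D0 to the cohort ratio times each animal's mean AD over those times. Do not lower it further for safety, because too low a value inflates diameter steeply.
4. Bound τ around the regional estimates to steady the maps. The human range of 350–750 ms may not suit rabbits. Bounds will not remove most of the diameter error from a wrong D0.
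5. Match each voxel against 100 random dictionaries of 1,000 curves, with ζ from 0.1 to 3 and independent noise matching the scan. Take the median of the best matches so that no single draw dominates.
6. Calculate diameter as 2√(D0·τ)/ζ and permeability as √(D0/(4τ)).
7. Compare the histograms with those from random parameter draws, because these also look realistic.
8. Refit with D0 shifted by ±10% to test sensitivity. A pile-up of τ at its lower bound suggests that D0 is too high, and one at the upper bound suggests it is too low.
9. Compare ages by diameter, trusting rankings above absolute sizes. Give permeability no physiological meaning, since it mostly follows D0 and the τ bounds.
10. Report the regional free fits alongside the maps, because smoothness does not guarantee accuracy.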